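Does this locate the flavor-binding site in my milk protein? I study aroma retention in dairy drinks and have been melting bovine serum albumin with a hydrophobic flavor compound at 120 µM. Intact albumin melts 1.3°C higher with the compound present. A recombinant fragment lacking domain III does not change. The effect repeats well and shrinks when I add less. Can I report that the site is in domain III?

Not yet. Weak contacts scattered over a greasy surface can be reproducible and dose dependent, and they disappear when you remove that surface. An ordinary detergent can therefore give everything you describe.

Put each construct at about 7.5 µM and run replicate melts with solvent alone, your flavor, a known albumin ligand, and 120 µM CHAPS, which is far below its critical micelle concentration. Keep buffer and solvent identical. Calculate ΔTm as the treated Tm minus the solvent-only Tm. If CHAPS mirrors your flavor on both constructs, melting cannot establish a site. Don't borrow a background value, because published findings are mixed and detergents stabilize some proteins while destabilizing others. See which way yours moves, and how far.

Then titrate by an independent technique, such as surface plasmon resonance, and check stoichiometry by calorimetry. Albumin has real pockets, and real ligands can give small shifts, so you may be right. Name domain III only if binding saturates at a sensible ratio and the fragment comparison supports it.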